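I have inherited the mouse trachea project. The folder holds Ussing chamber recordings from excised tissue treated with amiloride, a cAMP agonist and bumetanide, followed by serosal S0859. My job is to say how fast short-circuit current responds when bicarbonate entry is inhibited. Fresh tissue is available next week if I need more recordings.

My instinct is to fit from the injection mark, but that stretch may contain two opposing responses. Human bronchial cultures answer S0859 with a short upward blip that persists under CFTR block. CaCCinh-A01 inhibits it, hinting at calcium-activated chloride channels. A similar blip here would hide early inhibition and look like a lag.

I'll therefore run matched tracheas with CFTRinh-172, giving S0859 or vehicle, and note how long any rise lasts and where the current settles.

Could I block it? In mouse trachea a transient can persist at 30 µM CaCCinh-A01, and the compound can inhibit CFTR too. Unless I find a dose that eliminates the blip while leaving the cAMP response intact, I'll omit it.

Could I subtract it? That requires a control that recovers to baseline. S0859 may lower current here without CFTR, so I could cancel part of the effect I want.

Exclusion looks safest. I'll fit an exponential after the blip and confirm that the apparent τ holds with later starts. If little decline remains by then, I'll report only plateau inhibition.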